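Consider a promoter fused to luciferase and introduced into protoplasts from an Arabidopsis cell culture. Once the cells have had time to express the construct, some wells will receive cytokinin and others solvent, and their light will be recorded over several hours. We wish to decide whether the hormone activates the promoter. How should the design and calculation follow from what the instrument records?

A well emits light even without hormone. Call the area under its curve after mock treatment M, and the corresponding area after cytokinin T. We assume that paired wells would have behaved alike without hormone. Then hormone-specific activity is S = T − M, and fold induction is F = T/M = 1 + S/M.

Clear induction thus depends on S being appreciable beside M, which brightness alone cannot ensure. Waiting overnight for a strong signal makes the reporter brighter but removes most of S/M. F approaches 1, and a responsive promoter can look unresponsive. This loss is a known behaviour of the reporter, and the algebra does not identify its cause. A 6-hour rest gives less light with clearer induction, which leads to this procedure.

1. Transfect in the morning at about 25°C. S is small with reporter alone, so include a positive control co-expressing a type-B response regulator. Extra plasmid reduces output, so balance total DNA with empty vector.
2. Complete the washes and allow 6 hours of rest.
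3. To estimate noise, distribute two or more independent transfections per condition over at least four mock and four treatment wells in total.
4. Supply D-luciferin at 200 µM and read at 5-minute intervals for one hour. Confirm that paired baselines agree, which supports our assumption.
5. Supply trans-zeatin at 1 µM, or mock, and continue reading at once for up to 10 hours.
6. Integrate the post-treatment curves and report F and S. Where induction is absent, qPCR of a native cytokinin-inducible type-A transcript separates reporter trouble from unresponsive cells.

The loss is established for ARR5p::LUCm3 in PEG-transfected cells from one dark-grown culture. Elsewhere, accept a negative or an overnight schedule only after splitting a batch across 6-hour, 8-hour and overnight rests, reading identically, and comparing F and S against noise. Begin with luciferin at hour six and hormone at hour seven.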